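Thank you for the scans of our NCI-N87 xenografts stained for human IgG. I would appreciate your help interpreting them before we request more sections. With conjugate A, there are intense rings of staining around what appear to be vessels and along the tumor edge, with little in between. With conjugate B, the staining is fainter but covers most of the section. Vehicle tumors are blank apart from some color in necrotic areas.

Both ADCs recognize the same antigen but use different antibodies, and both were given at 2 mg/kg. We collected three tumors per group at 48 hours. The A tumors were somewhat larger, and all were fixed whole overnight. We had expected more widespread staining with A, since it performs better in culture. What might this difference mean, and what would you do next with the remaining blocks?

My best bet is a binding-site barrier: A is captured by the first cells it meets, while B travels farther. Higher affinity or faster internalization would explain both A's rings and its potency in culture, so B could still work better in vivo. A's larger tumors could also have poorly perfused or underfixed centers. The color in necrotic areas is probably nonspecific.

I would request serial sections from every block for:

1. Human IgG with CD31, comparing staining distance from vessels. Steeper decline with A supports a barrier.
2. Target antigen, using a noncompeting antibody. Positive cells between rings confirm unreached target, while central fading suggests underfixation (bisect future tumors).
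3. H&E, to exclude necrosis from scoring.

If the barrier holds, try A with 6 mg/kg of its unconjugated antibody, comparing efficacy against A alone and B. Include a roughly threefold lower ADC dose and follow regrowth for six to seven weeks, since high doses and early endpoints can hide differences.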